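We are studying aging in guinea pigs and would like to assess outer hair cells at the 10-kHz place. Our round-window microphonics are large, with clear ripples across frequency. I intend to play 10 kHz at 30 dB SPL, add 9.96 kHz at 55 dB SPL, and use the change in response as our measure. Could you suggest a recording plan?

Round-window signals arise from summed hair cell currents, which largely cancel around a tone's peak. Your pair isolates that region, so expect a small difference despite the ripples.

Move the louder tone to 10 kHz and the quiet one to 4.8 kHz, then subtract complex responses at 4.8 kHz with and without the louder tone. This tests the 10-kHz place, where currents now add nearly in phase. In chinchillas, such spacing raises the difference from roughly 18 dB below the single-tone response to 8 below. Those figures are unverified in guinea pigs, so pilot both spacings.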